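Small-angle X-ray scattering measures repeating structures in tissue, such as collagen's banding. Muscle kept in formalin gives nearly native collagen peaks, but after embedding in Technovit 9100 resin it can give none, though its filament peaks remain. The mechanism is unknown. Evidently, two respectable preparations need not preserve the same things.

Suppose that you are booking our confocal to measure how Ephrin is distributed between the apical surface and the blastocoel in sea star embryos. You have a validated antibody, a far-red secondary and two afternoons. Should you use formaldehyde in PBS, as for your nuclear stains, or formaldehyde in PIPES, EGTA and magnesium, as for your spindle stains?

Your measurement depends on what the preparation keeps, because material that isn't secured during processing takes its label away with it. As with the muscle, a surviving signal could distract you from a missing one. Bright cell bodies would hide the loss of fine projections, and you would place the ligand too close to the epithelium. The X-ray user can simply omit embedding, but your stain needs fixation, so the buffer is the thing to change.

We suggest the second option, known as PEM. In sea urchins it preserves cytonemes, the thin basal projections holding most Ephrin signal, whereas ordinary formaldehyde or methanol loses them and still stains the ectoderm well. That evidence is qualitative and from one species, so first compare both buffers on spare sea star embryos with phalloidin.

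For PEM, try fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Remove the seawater, whose calcium consumes EGTA, add at least 20 volumes, and fix for 20 minutes at room temperature.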